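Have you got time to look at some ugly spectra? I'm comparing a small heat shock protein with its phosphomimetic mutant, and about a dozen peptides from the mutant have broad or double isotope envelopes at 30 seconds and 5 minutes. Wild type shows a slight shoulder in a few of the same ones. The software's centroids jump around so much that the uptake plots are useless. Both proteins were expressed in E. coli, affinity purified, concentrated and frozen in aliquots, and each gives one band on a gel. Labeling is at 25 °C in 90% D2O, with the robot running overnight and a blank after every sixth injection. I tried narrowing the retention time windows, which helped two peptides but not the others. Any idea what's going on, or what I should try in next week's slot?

My best bet is real heterogeneity. Phosphomimetics often loosen small heat shock protein oligomers, giving either coexisting assemblies or slow cooperative opening (EX1), and the wild-type shoulder fits that. Rule out carryover first, though, since it mimics this and your blanks are sparse.

- Run a blank directly after a mutant sample. If those peptides appear, add guanidine washes compatible with your protease column and blanks between samples.
- Label for 10 seconds, 30 seconds, and 2, 5, 15 and 60 minutes. With EX1, the low-mass population drains into the high-mass one. Fixed proportions suggest stable subpopulations or aggregate.
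- Compare freshly thawed, spun protein with an aliquot held overnight in the robot. If they differ, use shorter queues.
- Run size exclusion on both proteins beforehand, since a gel hides assembly differences. Remove void material, match concentrations and equilibrate at 25 °C before labeling. Proportions that change with concentration implicate dissociation.

Meanwhile, check whether overlapping peptides and other charge states show the same pattern. If not, suspect interfering ions, as with the two you probably fixed by narrowing the windows. Fit the survivors as two populations in HX-Express and plot their fractions over time instead of centroids.

For a look at the spectra themselves, paste stacked envelopes for two affected peptides, including undeuterated controls.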